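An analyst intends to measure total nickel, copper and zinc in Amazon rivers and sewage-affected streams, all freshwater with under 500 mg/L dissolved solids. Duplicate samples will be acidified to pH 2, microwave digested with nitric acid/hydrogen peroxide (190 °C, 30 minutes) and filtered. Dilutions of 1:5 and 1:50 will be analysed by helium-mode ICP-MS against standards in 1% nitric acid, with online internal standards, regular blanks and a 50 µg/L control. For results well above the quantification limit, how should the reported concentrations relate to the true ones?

Acidification keeps the metals from adsorbing to the container, and hot nitric acid with peroxide releases them from organic matter and most suspended particles. Filtering after digestion therefore retains the particulate contribution in the result. A little metal may remain in resistant silicates, so the measurement is strictly total recoverable metal, as is usual for water monitoring.

Could the matrix bias the readings against simple acid standards? Even the 1:5 dilution contains under about 100 mg/L of the original dissolved solids, far below the roughly 2,000 mg/L that ICP-MS commonly tolerates. Internal standards correct modest suppression and drift, while helium mode reduces polyatomic interferences such as calcium oxide on nickel and sodium argide on copper. Blanks reveal contamination, the control checks calibration, and agreement between dilutions checks for residual matrix effects.

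The dilution-corrected concentrations should therefore closely match the true ones for all three metals, within ordinary analytical uncertainty of roughly 10%, with no important systematic bias in either rivers or sewage-affected streams.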